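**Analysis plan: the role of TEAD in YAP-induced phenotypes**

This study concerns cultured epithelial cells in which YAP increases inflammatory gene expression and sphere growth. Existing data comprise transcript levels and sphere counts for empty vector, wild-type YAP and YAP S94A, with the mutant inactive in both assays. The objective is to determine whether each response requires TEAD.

The primary experiment will cross vector and wild-type YAP with control shRNA or shRNA against all expressed TEADs. S94A cannot settle the question, because it also weakens SRF association and can eliminate responses that rise after TEAD depletion.

For each endpoint, we will divide the YAP-minus-vector effect under knockdown by that under control shRNA and report raw values alongside. Interpretation will require healthy cells and reduced CYR61 and ANKRD1. Ratios near zero will support a requirement. Ratios near or above one will weigh against it, although residual TEAD could still contribute.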